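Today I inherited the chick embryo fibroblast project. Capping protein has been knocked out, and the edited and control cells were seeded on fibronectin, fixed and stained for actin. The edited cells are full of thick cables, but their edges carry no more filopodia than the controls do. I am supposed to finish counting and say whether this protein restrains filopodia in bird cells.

I can't answer from one coating. On fibronectin, fibroblasts lacking capping protein can build stress fibers and large adhesions with no extra filopodia, yet make plenty where they grip poorly. Those cables make me suspicious, though I don't know that chick cells behave like mouse cells here.

I'll seed both populations on bare glass, poly-L-lysine and fibronectin in identical serum, then compare the edited minus control counts across surfaces. An excess confined to weak adhesion would indicate masking, once movies exclude retraction fibers. Whatever I conclude will name the surface.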